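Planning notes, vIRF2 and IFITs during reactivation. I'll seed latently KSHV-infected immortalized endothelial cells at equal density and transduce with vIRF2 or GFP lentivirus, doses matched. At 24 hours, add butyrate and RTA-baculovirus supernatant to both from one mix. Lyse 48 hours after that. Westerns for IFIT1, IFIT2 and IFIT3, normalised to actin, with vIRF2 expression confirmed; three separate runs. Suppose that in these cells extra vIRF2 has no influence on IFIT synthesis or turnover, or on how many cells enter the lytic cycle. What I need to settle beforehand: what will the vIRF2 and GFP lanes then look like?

Normalising a western to actin assumes that actin represents comparable amounts of cellular material in each lane. Reactivating cells strain that assumption, because KSHV host shutoff degrades many cellular mRNAs and some lytic cells detach. However, actin protein is long-lived, and the same fraction of cells enters the lytic cycle in both arms. Any drift should therefore be shared. A false twofold difference would need roughly a twofold difference in actin per cell, for which there is no evident cause. A total protein stain would confirm this easily.

The cells are also far from an unstimulated background. Baculovirus and lentivirus can trigger innate sensing, while butyrate and lytic viral proteins can alter or suppress the interferon response. These influences could move IFIT levels substantially, but both arms receive one induction mix and matched vector doses. Unequal impurities in the lentiviral stocks would have to leave a sizeable effect three days later, on top of that shared stimulation. This is possible with poorly matched preparations, but is not the expected outcome.

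Finally, KSHV supplies its own vIRF2, so the GFP arm is a comparison with endogenous levels. That could conceal a real function if the endogenous protein already gives a maximal effect, but it cannot create a difference when extra vIRF2 does nothing.

Under the stated supposition, the vIRF2 and GFP lanes should look alike for IFIT1, IFIT2 and IFIT3, with actin-normalised ratios scattering around one across the three runs. The bands may be strong or faint in both, and only the vIRF2 blot should differ clearly, showing more protein in the vIRF2 arm. Provided the IFIT signals are detectable and unsaturated, this is a sound null expectation, and a consistent, substantial difference would count against the supposition.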